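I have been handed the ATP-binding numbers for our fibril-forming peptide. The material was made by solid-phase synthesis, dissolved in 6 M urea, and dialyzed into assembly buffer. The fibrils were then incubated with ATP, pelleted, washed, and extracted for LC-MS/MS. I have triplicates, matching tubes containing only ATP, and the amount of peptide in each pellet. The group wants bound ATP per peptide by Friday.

Could any of this ATP predate the incubation? That would worry me with a protein grown in cells, since host ATP and ADP can persist through urea and dialysis, and I would then need an extract of material never given ATP. But this peptide came off a synthesis resin and had no host to borrow from. The existing blanks will do. I will subtract their moles of ATP from those in the fibril samples, divide by moles of pelleted peptide, and report the mean and spread. Washing can remove bound ATP, so I will call the result a lower bound.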